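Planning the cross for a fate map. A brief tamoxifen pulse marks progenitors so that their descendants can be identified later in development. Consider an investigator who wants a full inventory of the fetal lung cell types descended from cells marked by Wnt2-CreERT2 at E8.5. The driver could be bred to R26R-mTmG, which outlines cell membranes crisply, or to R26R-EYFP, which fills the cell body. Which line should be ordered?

R26R-EYFP is the better choice. Although both alleles occupy the same locus, EYFP typically marks more than ten times as many lung cells after this pulse. Easier recombination is the probable explanation. An inventory based on mTmG badly underestimates the lineage and can omit a true derivative, such as capillary endothelium. Even EYFP need not mark every descendant, so an empty compartment is recorded as "not detected" pending a closer search and then a comparison of reporters in littermates. The investigator should build the inventory on EYFP.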